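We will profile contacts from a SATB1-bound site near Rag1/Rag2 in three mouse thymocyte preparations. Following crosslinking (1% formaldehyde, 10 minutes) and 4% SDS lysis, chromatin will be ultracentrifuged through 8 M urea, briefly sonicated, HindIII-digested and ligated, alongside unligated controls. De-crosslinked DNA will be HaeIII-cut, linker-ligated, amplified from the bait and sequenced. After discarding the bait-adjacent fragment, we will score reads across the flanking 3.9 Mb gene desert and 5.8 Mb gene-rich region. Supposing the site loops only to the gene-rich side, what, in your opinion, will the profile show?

Formaldehyde fixes both specific contacts and chance encounters, so chromosomal proximity could produce reads on either side of the bait. To obscure the result, that background would have to rival looping signals across megabases of desert.

The preparation works against this. SDS and 8 M urea dismantle nuclei and strip away proteins that are not covalently attached, while centrifugation separates those proteins from the DNA. Sonication and HindIII then break the backbone, so distant fragments remain together mainly through crosslinked bridges. Merely sharing a nuclear neighbourhood offers much less opportunity for ligation than in intact nuclei. Incomplete digestion and local crosslinks may leave a shoulder beyond the discarded fragment, but are unlikely to fill 3.9 Mb.

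The harsh treatment could also remove real contacts. However, formaldehyde crosslinks largely survive these denaturants without prolonged heating, so directly bound SATB1 complexes should persist. HaeIII cutting and PCR will affect individual peak heights without plausibly creating a regional asymmetry.

The profile should therefore be strongly one-sided, with reproducible clusters of contacts across the 5.8 Mb gene-rich region and few reads in the desert beyond the bait's immediate vicinity. Unligated controls should be nearly empty at distal sites.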